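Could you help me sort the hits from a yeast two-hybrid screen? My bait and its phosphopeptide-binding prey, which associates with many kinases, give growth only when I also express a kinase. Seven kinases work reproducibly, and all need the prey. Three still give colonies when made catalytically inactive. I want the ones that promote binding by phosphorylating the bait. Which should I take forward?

Take all seven forward, marking those three "phosphorylation undetermined". A kinase can hold bait and prey together while also phosphorylating the bait. If that bridge is enough for growth, inactivating the enzyme changes nothing visible.

Express the bait in mammalian cells with active kinase, dead kinase or empty vector, checking that expression is comparable. Immunoprecipitate it and divide its phosphoprotein stain signal by its total protein signal. Also measure bait captured by immobilized prey, relative to input. Advance kinases whose active form raises both measures above both controls, beyond replicate variation, whatever happened in yeast.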